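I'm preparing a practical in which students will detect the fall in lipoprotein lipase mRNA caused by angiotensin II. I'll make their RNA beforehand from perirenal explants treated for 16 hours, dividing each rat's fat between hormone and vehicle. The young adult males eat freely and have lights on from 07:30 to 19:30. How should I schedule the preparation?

Most people would worry about baseline differences between rats, but your paired samples take care of those. What remains unspecified is the animals' condition just before you take the tissue. Such conditions can go on shaping responses after everything else has been made equal. Mice of the C57BL/6J strain that watch others learn a fear, for instance, later learn it less well themselves if housed alone from the day before watching. The reason is unknown.

For your fat, the relevant history includes the hour of collection. A bad choice would affect both halves, giving students matching results and the impression that their PCR had failed.

Start euthanasia at 13:30, six hours after lights-on. Fed rats give responsive fat then and at lights-off, but not at lights-on or mid-dark, probably because of changing phospholipase C β4 levels. The evidence is slim, and mid-morning is untested. Keep chow in the holding cages, since a 12-hour fast also removes the response. Fit extra animals in just after 13:30, use 1 µM hormone, and verify suppression before distributing the RNA.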